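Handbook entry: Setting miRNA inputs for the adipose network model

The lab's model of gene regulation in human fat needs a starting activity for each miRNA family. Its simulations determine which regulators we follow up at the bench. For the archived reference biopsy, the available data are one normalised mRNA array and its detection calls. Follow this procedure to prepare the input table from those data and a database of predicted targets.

1. Allow two inferred states, "candidate repressor" and "no repression seen". This choice matters most. Converting a signed target score into a continuous activity would assign the lowest values to families with raised targets. Yet those miRNAs are not detectably less abundant than ones with unshifted targets, so the simulations would rest on unsupported differences.
2. Restrict the data to present genes and conserved seed matches, which reduces noise from unexpressed genes and false predictions.
3. Collapse miRNAs into seed families, since their shared targets cannot distinguish them. Score only families exceeding 50 expressed targets, and leave the others as unknown.
4. Compare log expression with that of all expressed predicted targets, which makes a fairer reference than the whole array. Obtain one-sided Wilcoxon and Welch p-values for a downward shift. Compute the ranked ratio as the number of targets under the reference median divided by the number over it.
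5. Give one vote for each p-value below 0.1 and one for a top ratio, admitting about as many families by ratio as by either test. Two votes make a candidate repressor. Keep its uncertainty wide, because agreement with real miRNA expression is modest.
6. Give raised and unshifted families the same starting range. The unshifted group probably already includes many miRNAs below the level needed for measurable repression. Do not fix the range at zero, since some abundant miRNAs and all purely translational effects are missed.
7. Tabulate 3′UTR length and GC content by direction of shift. Raised sets tend to be longer and poorer in GC, which may contribute to their expression, although causation is not established.
8. Rerun with random target sets and an independent adipose profile to identify fragile calls.
9. Verify inputs that drive a follow-up decision. Measure the miRNAs, comparing lowered and raised groups individually with the unshifted group, because the lowered group alone can produce an overall trend. For a key repressor, inhibit it in adipocytes and check that its signature selectively disappears relative to controls.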